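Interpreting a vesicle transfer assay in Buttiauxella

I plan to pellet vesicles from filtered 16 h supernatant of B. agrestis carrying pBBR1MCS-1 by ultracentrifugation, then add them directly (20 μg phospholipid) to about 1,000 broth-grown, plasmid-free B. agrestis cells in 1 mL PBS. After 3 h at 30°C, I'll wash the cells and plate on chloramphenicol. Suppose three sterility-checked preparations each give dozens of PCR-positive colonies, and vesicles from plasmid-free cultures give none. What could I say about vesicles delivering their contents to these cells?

If your conclusion turned out wrong despite those controls, the likeliest place to look would be the pellet. Plasmid from lysed donors could come down free or stuck to vesicles, and neither the sterility check nor the plasmid-free preparation would reveal it. Without DNase treatment, that DNA reaches your recipients.

But consider how efficiently it would have to work. Dozens of colonies from about 1,000 cells is a frequency of a few percent, and there can be little growth in PBS to inflate it. That is a level associated with deliberately prepared competent cells given plenty of plasmid. Yours are broth-grown enterobacteria in PBS, with no calcium treatment, heat shock or electric pulse. Spontaneous uptake under those conditions should be many orders of magnitude rarer, giving no colonies from so few cells. Free DNA is therefore a very poor explanation. Surface-bound plasmid is harder to exclude, but if it enters that efficiently because it rides on a vesicle, the vesicle is still delivering it.

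The other way to be fooled is for the colonies not to be new transformants. A few dozen donor cells slipping through the filter would be enough, but filtration followed by clean sterility checks on three preparations makes that unlikely, provided you tested a volume comparable to the dose. Spontaneous resistance is far too rare, would appear in your control, and would not explain the plasmid PCR.

You could reasonably say that your vesicle preparations transfer plasmid DNA into B. agrestis, where it is maintained and expressed, at a few percent of input cells under these conditions, with vesicles by far the likeliest carrier. To add that the DNA travels inside them, show that transfer survives DNase treatment, with naked plasmid tested alongside. The result would not by itself establish membrane fusion, delivery of other cargo, or how many cells received material without becoming resistant.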